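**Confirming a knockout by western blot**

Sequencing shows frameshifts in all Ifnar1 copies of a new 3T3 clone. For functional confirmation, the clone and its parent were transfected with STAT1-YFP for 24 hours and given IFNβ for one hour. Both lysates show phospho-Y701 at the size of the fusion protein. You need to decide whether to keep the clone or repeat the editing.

Repeat the blot on untransfected cells, with and without IFNβ, before discarding anything. Endogenous phospho-Y701, normalized to total STAT1, should rise in the parent and stay flat in a true knockout. Surplus STAT1 can become phosphorylated without type I interferon signaling, blunting apparent induction and disguising receptor loss. Evidence for this is limited, and it is unclear why some labs get clean baselines. To check your system, run transfected parent, clone and a verified knockout, each untreated and treated. A fusion band in the untreated, verified knockout points toward overexpression.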